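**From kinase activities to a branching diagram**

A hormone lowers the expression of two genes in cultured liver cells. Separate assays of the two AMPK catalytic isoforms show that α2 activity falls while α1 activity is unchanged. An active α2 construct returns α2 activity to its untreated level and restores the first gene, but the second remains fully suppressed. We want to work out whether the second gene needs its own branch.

Give the second gene a separate branch. To see why, approximate its change as

ΔY = w₁Δa₁ + w₂Δa₂ + D,

where each Δa is an isoform's activity change, each w is its influence on the gene, and D covers other routes. Restoring α2 removes the second term, leaving

ΔY = w₁Δa₁ + D.

Had the hormone inhibited both isoforms, either remaining term could explain the failed rescue, and separate knockdowns would be needed. Here α1 is unchanged, so Δa₁ = 0 and ΔY = D. The remaining suppression comes from outside AMPK, as the ordinary reading suggests.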